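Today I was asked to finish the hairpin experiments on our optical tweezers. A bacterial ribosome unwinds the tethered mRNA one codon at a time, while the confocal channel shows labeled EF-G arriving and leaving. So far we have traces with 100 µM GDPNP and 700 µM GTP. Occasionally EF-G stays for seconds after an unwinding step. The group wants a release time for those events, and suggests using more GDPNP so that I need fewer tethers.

More analog could make these stalls severalfold longer as well as more frequent, so pooling would mislead me. EF-G seemingly exits by exchanging GDPNP for GTP in place, although that has only been inferred.

I'll hold total nucleotide at 800 µM and use 0, 100, 300 and 600 µM analog. Each set of unwinding-to-departure times gets its own two-exponential likelihood fit, corrected for bleaching. Then I'll plot slow fraction and slow lifetime separately against the ratio. A flat lifetime fits departure with analog still bound. A rising one, with uninterrupted fluorescence, supports exchange and must be reported ratio by ratio.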